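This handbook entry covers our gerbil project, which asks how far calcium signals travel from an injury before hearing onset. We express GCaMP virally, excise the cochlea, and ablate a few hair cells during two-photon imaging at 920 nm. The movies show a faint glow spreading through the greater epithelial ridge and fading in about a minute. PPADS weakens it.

1. Ablate several littermates without GCaMP, matching age, turn, depth, power, gain and lesion size. This matters most, because damaged cochlear epithelium can brighten without indicator, though only in some recordings. That glow also lasts about a minute and weakens in PPADS, so neither feature identifies calcium. The evidence is limited and comes from mice, so measure its size in gerbils.

2. Stain for GFP and outline expressing cells on standard-deviation projections. Keep diffuse patches separate, since including them can exaggerate spread.

3. Subtract background from a quiet region, take F₀ from the 30 seconds before ablation, and calculate ΔF = F − F₀. Compare groups using ΔF as well as ΔF/F₀, because dim baselines inflate ratios.

4. In both groups, ablate fresh sites before and during PPADS within each cochlea, since pooling animals can hide the effect. Include drug-free pairs to control for order.

5. Map calcium spread only where brightening follows expressing cells and clearly exceeds the indicator-free response. Claim that PPADS reduces calcium only if the reduction is also greater than in indicator-free tissue.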